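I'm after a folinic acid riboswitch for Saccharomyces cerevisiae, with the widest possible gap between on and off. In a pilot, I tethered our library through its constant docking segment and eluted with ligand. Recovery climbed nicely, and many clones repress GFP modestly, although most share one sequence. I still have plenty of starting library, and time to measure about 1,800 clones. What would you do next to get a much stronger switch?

Go back to the starting library and add a column selection whose late pools you screen deeply, even if they look inactive. Your pilot was Capture-SELEX, which rewards structural change but removes aptamers whose docking segment is tied up internally. The best regulator may be among them, and further capture rounds would keep selecting against it.

1. Split the library into capture and column arms, and never mix them.
2. Perform around seven capture rounds with five-minute elutions in roughly 100 µM folinic acid. Finish once recovery has clearly increased twice running.
3. Perform around ten column rounds. Pass the RNA over blank resin, load it on ligand-coupled resin, wash with twelve column volumes and elute with roughly 500 µM ligand. Wash harder once enrichment appears, and counter-select if nonspecific retention grows. Freeze every round, since reducing the eluting concentration can deplete good switches.
4. Insert capture pools five and seven and column pools six, eight and ten into the reporter's 5′ UTR, adjusting to your enrichment curves. Presort for cells that fluoresce without ligand.
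5. Normalise each clone's GFP to a constitutive second colour. Its regulation is the value without ligand divided by the value with ligand.
6. Begin with 100 clones per pool. When capture hits keep recurring, spend your remaining 1,300 on late column pools. By the 3/f rule, that gives a 95% chance of finding a hit with a frequency f of about one in 430. Neither low medians nor low read counts justify rejection.
7. Retransform the outliers and measure dose response and specificity. Assay column hits for annealing to the capture oligonucleotide, which tells you whether capture could have kept them.
8. Vary each winner's closing stem in length and stability. Regulation can improve substantially without tighter binding.

The evidence is too slim to promise a column winner. Skip that arm if immobilisation would block the ligand's binding groups.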